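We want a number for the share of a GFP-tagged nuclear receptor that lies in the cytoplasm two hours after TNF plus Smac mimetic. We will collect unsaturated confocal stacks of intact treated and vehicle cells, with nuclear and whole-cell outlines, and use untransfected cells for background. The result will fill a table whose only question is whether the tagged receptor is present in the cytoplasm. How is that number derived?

Each voxel records background plus fluorescence roughly proportional to the tagged receptor within it. After background subtraction, summing inside the nucleus gives N, and summing over the remaining cell gives C. The proportionality constant cancels in the ratio, so the cytoplasmic share is f = C/(C + N).

A nuclear paralog would enter this derivation if you were claiming selective release or a mechanism common to several treatments. Your table asks only about presence, which the receptor's own signal answers. Calculate f per cell for both groups, and enter "present" where cytoplasmic fluorescence clearly exceeds background.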